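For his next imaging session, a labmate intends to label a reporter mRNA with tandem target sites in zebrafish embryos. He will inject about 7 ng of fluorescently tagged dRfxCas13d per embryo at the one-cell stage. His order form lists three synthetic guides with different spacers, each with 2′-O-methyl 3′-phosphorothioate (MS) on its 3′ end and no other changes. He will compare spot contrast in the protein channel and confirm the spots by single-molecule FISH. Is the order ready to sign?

A hasty review would reject the 3′ modification and move it to the 5′ end, which would put it on the very part of this guide that is best left alone.

The worry comes from dPspCas13b. Its guides end in a 3′ direct repeat, and Cy3 on that repeat can abolish RNA labeling in zebrafish embryos, so those guides are modified at the 5′ spacer end. This order is for dRfxCas13d, whose guides have the repeat first and the spacer last. His MS is therefore on the spacer, and the repeat is native.

This design labels RNA in zebrafish embryos, including reporter RNA that dRfxCas13d misses with unmodified transcribed guides. His 7 ng dose is also appropriate, as this ortholog needs more protein than dPspCas13b does. Trying three spacers allows for their differing efficiency, and FISH will establish what the spots are. He has no dye on the guides and no need for an extra comparison of the two ends. Sign the order as it stands.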